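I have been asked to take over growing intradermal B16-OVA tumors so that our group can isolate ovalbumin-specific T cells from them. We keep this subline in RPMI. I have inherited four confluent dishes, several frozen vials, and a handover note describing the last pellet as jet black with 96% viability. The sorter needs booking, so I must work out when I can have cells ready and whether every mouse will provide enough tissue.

My first instinct is to use these dishes, since melanoma cells make pigment and nearly all are alive. But trypan blue only tells me that their membranes are intact. In B16F10, crowded cultures turn black and dendritic and make poorer tumors, while gray or white pellets do better. If that holds here, I could be left with very little to sort.

I will therefore thaw a vial today, split it at 50–60% confluence, and allow three to five passages without ever reaching 80%. If I need more cells, I will use more dishes. A pale pellet will be no reason to worry.

Can I make black an automatic rejection for this subline? I cannot yet, because the observation comes from a single lab, and both subline and medium affect pigment. I will compare the inherited cells with my sparse culture in the same RPMI, photographing equal-sized pellets and looking for dendrites. Then I will log color against day 4 and day 12 tumor diameters before adopting a color cutoff. Meanwhile, the crowding is reason enough to book the sorter around the new thaw.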